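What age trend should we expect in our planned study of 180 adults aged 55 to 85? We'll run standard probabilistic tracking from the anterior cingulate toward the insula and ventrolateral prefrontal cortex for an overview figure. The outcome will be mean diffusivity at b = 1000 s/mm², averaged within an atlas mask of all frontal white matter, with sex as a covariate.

Your tracking sends small pathways through large ones, and a method guided by the strongest orientation tends to drop the small ones. Anterior–posterior bundles often conceal these particular lateral routes, which is why a connectivity study might divide the directional amplitudes by their across-participant standard deviations.

To bias an outcome, though, the lost streamlines must contribute to it or determine where it is measured. Yours do neither. Diffusivity is fitted from the images and averaged in an atlas mask, so it would be identical even if every insular streamline went astray.

Expect mean diffusivity to rise with age, as it generally does in older white matter. Fit the tensors, extract the mask averages and regress them on age and sex as planned, without reweighting.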